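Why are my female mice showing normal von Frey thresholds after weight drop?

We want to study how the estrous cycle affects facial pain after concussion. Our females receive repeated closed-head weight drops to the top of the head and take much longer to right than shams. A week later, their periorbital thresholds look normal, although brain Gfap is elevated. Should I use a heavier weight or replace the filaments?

Best answer: Ink the impactor tip and find out where it lands relative to bregma. "Top of the head" leaves too much room. With repeated CHIMERA impacts in males, bregma hits produce periorbital allodynia, whereas the same hits roughly 5 mm toward the nose can leave thresholds almost unchanged. Slow righting and increased glial expression occur with either placement, so neither shows that you have sensitized the trigeminal system.

Keep your current weight. Standardize head position with external landmarks, then run sham, your existing placement and verified bregma placement, the last as your intended positive control. Fit threshold = sham mean + site effect, and report the difference between placements with a confidence interval. Add grimace scoring near day five and trigeminal ganglion Egr1 near day seven. Use the chosen site's results to size your cycle experiment.

Support for this pattern is slim even in males, and your pilot must establish whether it holds for females and weight drop. If bregma also gives nothing, examine the assay, timing and energy next. Normal thresholds on one day do not exclude spontaneous pain.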